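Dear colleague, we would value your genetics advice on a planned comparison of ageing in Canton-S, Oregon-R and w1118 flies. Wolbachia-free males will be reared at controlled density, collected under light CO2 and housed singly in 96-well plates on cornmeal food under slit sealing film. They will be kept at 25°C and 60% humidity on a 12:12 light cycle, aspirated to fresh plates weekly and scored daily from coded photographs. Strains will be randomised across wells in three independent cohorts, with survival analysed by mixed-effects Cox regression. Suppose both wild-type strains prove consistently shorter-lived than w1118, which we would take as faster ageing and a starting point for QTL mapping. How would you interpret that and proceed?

Several familiar explanations for a strain difference are already covered. Controlled density limits larval crowding effects, Wolbachia is absent, and single males neither fight nor mate. Randomisation stops edge wells from penalising one strain, and brief CO2 exposure is unlikely to shift whole survival curves.

The housing concerns me more. Each well holds very little food, and over a week at 25°C under slit film it may shrink, crack or harden. Where wells stay damp, flies can instead stick to the food or walls. All strains face these conditions, but they need not suffer equally. The w1118 flies have impaired vision and altered biogenic amine levels, and can differ in activity. If the wild types move more or struggle more against confinement, they could die sooner from dehydration, injury or entrapment without ageing any faster.

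That difference would recur in every cohort and give a convincing hazard ratio, while a photograph of a motionless fly would rarely reveal the cause. It could also yield real QTL, but for tolerance of the wells. Your existing photographs offer clues: deaths clustering late in each weekly interval would implicate the food, and median lifespans well below roughly 45 to 60 days would suggest a harsh environment. Steady confinement stress, however, need not leave a weekly pattern.

I would read the result as shorter survival in these plates, with a substantial risk that it does not reflect ageing. Before mapping, I would add one comparison, running the same three strains in plates alongside males housed singly in standard vials with fresh food every two or three days. If the ranking and approximate gap persist in vials, lifespan mapping is reasonable. If the gap collapses or reverses, housing is the likelier cause. I cannot say which will happen, but I am confident that the plates alone cannot settle it.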